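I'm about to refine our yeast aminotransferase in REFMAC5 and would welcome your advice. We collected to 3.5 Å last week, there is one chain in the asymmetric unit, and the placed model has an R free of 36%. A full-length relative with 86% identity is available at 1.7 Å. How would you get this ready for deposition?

I would set MAKE HYDROGEN NO before anything else. Riding hydrogens introduce no extra parameters, but with data this coarse they generally cost about half a percentage point of R free. Let REFMAC5 choose the X-ray weight, since fixing it low usually hurts.

Use ProSMART restraints from the relative for 40 cycles, with jelly-body off. Then drop them and relax the output through 20 jelly-body cycles at sigma 0.01.

The hydrogen effect may differ in your release. Should you want them for clashes, run both ways and weigh the improvement against R free.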